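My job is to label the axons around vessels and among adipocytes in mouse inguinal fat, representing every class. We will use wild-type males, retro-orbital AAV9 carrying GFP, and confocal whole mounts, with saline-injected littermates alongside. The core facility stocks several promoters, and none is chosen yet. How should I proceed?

Fat autofluoresces, but the saline littermates will show me how much.

The harder requirement is "every class". A borrowed regulatory sequence needn't work wherever its gene does, and the cells it omits vanish from the description. A fly driver named for the peptide sNPF rarely marks the clock neurons containing that peptide, possibly because it captures only part of the gene's regulation.

My equivalent would be choosing hSyn1 because most of these nerves contain synapsin. I could end up underestimating innervation.

Here hSyn1 can miss tyrosine hydroxylase (TH)-positive and CGRP-positive axons, for unknown reasons, and anti-GFP won't restore them. I'll use EF1α, which reaches both with less adipocyte signal than CAG, injecting 1e12 vector genomes and waiting four weeks. Since labs report mixed results, I'll first counterstain a pilot for TH and CGRP and score each class's coverage in both locations.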